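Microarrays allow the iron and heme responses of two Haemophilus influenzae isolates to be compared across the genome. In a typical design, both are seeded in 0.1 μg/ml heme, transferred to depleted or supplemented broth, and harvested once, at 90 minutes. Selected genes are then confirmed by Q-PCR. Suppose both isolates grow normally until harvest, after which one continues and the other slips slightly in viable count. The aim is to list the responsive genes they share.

Settle the second isolate's seed conditions before hybridizing anything. A small, repeatable loss after harvest is a warning about the harvest itself. Heme-starved cells can give RNA too variable for Q-PCR while their counts are at a maximum, probably because internal heme is already scarce. An array receives that same RNA, and loading equal masses cannot make inconsistent cultures alike.

Begin with a range of seed heme levels that includes 0.1 and 2 μg/ml, the latter being a reasonable first choice for a sensitive isolate. Incubate for two hours at 37°C in brain heart infusion containing 10 μg/ml NAD. After one wash in phosphate-buffered saline with 0.1% gelatin, dilute to about 2 × 10⁷ CFU/ml in broth containing NAD, 150 μM deferoxamine and no added heme. Plate half-hourly until well beyond harvest, for example to 150 minutes.

Next, measure total RNA and target transcript yields from independent cultures at the intended harvest time. This check is essential because little is known about how early or how badly the RNA fails, and colony counts predict neither.

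Then test regulation by Q-PCR. Subtract the gyrA Ct from each target Ct to obtain ΔCt, subtract replete from depleted ΔCt to obtain ΔΔCt, and calculate 2^(−ΔΔCt). Look for at least severalfold induction of hitA, tbp1 and hxuC, reversal after iron and heme are added back, and unchanged ompP2.

Finally, prepare fresh array samples at the lowest seed level that gives both isolates lasting viability, consistent RNA and clear regulation. Milder starvation may shorten a gene list by reducing secondary stress, so seeding the isolates differently would confound strain with treatment. Repeat these checks if the medium changes.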